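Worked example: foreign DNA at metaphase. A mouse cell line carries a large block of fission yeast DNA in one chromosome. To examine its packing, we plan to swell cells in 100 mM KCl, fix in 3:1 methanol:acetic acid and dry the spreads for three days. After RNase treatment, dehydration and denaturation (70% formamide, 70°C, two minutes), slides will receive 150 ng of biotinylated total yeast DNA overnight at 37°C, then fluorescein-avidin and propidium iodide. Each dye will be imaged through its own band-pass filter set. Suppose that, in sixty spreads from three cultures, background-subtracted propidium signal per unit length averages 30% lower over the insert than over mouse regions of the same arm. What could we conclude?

The insert swells, loses proteins during fixation, flattens and dries alongside its mouse neighbours. Hot formamide then opens both kinds of DNA. Neither retains its living dimensions, but the comparison within one arm cancels most of this shared treatment.

Their experiences diverge overnight, when only the insert receives probe, followed by avidin. Could that remove 30% of its propidium signal? Probe binding adds DNA and restores duplex, which would tend to increase staining. Avidin would have to block nearly a third of the binding sites for a small dye, which is unlikely when probe occupies only part of the target. The dried chromatin is also stuck to glass and can hardly lengthen by the roughly 40% required. Fluorescein leaking into the propidium channel would add signal.

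Finally, propidium intercalates with little base preference, so yeast sequence composition is unlikely to explain the deficit.

The reasonable conclusion is that the insert holds less DNA per unit length, roughly 30% less in these spreads, consistent with less longitudinal compaction than the adjacent mouse chromatin. This does not establish the mechanism or the exact difference in living cells. Imaging spreads before hybridisation and relocating them afterwards would provide direct confirmation.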